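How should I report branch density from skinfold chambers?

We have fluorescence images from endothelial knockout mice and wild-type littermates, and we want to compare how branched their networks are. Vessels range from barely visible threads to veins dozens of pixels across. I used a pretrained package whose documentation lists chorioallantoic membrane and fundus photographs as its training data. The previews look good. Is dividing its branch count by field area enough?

Before dividing, zoom in on your biggest veins. A package with that training may draw a whole network inside one of them, or stack several markers on a single junction. You can get something like ten times the human count with good previews and nearly the same total length, since each spurious connection is so short. Dividing by area preserves the error, and a knockout with wider veins could appear more branched.

Take regions with the largest vessels from both genotypes, plus some fine vessels for reference. Agree on whether to include capillaries, and have one person mark branch points with the overlay off. Now switch it on. Each vein should carry a lone centerline, and each fork a lone marker. List false junctions inside veins, duplicate markers, artifacts and missed branches separately, then work out automated divided by manual for every region.

If false junctions are rare and the ratio is consistent between genotypes, a relative comparison is reasonable. Otherwise, count manually, retrain, or validate length and report that. Tenfold is only a thinly supported warning, so measure your own ratio.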